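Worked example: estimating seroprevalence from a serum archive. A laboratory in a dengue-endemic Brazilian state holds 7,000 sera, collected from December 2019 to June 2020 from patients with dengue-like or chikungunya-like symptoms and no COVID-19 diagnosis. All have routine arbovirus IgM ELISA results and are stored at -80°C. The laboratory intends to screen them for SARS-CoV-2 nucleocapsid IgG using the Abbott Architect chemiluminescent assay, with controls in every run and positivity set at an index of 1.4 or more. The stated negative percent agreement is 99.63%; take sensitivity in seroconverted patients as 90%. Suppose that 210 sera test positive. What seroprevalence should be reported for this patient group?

Let's start with 210 out of 7,000, which is 3.0%. A false-positive rate of 0.37% would contribute about 26 of those, so we should ask whether anything about these sera or reagents could make that contribution much larger.

The nucleocapsid antigen on the particles is meant to capture SARS-CoV-2 antibodies, but could it also capture dengue antibodies? Dengue is a flavivirus with no closely related nucleocapsid, so we have little reason to expect extensive specific binding. Acute infections can produce sticky, polyreactive antibodies, and the particle surface could retain some, which the anti-IgG conjugate would then report. However, this is generally more troublesome in IgM and rapid tests than in an automated IgG assay with this cutoff. To explain all our positives, the false-positive rate would have to be eight times the stated value. A modest increase is more credible, and even a rate of 1% would leave a corrected prevalence of about 2.2%. We can check cheaply by comparing positivity across collection months and arbovirus IgM results.

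Next we consider handling. IgG keeps well at -80°C and tolerates the few thaws needed for earlier testing, while the arbovirus ELISAs used separate portions and added nothing to the stored serum. Sampling during acute illness does mean that some newly infected patients had not yet made IgG. That limits a claim about infections, but our question concerns those who had seroconverted.

So we apply the usual correction, dividing (0.030 − 0.0037) by (0.90 + 0.9963 − 1), and obtain 0.029. We should report an adjusted seroprevalence of about 2.9%, with a rough 95% interval of 2.5–3.4% if assay performance is treated as fixed, alongside the crude 3.0%. This describes these symptomatic patients averaged over December to June, and should not be presented as the statewide prevalence or the level reached by June.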